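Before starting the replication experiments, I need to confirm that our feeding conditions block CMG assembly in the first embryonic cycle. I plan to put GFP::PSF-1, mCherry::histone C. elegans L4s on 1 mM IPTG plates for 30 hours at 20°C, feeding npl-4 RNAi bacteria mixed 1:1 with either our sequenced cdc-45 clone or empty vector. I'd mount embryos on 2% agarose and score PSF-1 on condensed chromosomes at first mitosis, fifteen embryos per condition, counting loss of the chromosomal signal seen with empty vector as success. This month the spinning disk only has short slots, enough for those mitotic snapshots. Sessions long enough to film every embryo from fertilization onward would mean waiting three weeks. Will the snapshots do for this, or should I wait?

What you need from the snapshot is a record of whether CMG assembled in the preceding S phase. Depleting NPL-4 prevents its normal removal, so assembled helicase remains on condensed chromosomes, where PSF-1 is easy to see. Without CDC-45, that signal should be absent. The question is whether your double RNAi could lose it for another reason.

The obvious candidate is weaker npl-4 knockdown when a second bacterial strain is added. But your control is also mixed 1:1, so both groups get the same share of npl-4 bacteria. A second double-stranded RNA could compete for the silencing machinery more than empty vector does, but it would have to restore unloading consistently across embryos to mimic success. That is much less likely than a sequenced cdc-45 clone depleting an essential CMG subunit. If the plates or npl-4 feeding simply failed, your control would lack signal and tell you so.

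Unreplicated chromosomes can condense abnormally, and cell cycle timing may shift, so I also wonder whether you could be comparing different stages or overlooking the chromatin. However, you are selecting by mitotic appearance, and mCherry::histone shows where the chromosomes are independently of GFP. First mitosis is recognisable because the embryo still has one cell. Strain, feeding time and mounting are shared, and fifteen embryos per condition is reasonable for a clear loss of signal.

Would filming settle anything more? It would add timing, but soluble nuclear PSF-1 makes the bound fraction hard to judge during S phase, and movies would not exclude a small amount of residual assembly either. The retained mitotic signal already gives you the useful readout for validating the feeding.

I am fairly confident the snapshots will do. Take the short slots this month and run it as planned.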